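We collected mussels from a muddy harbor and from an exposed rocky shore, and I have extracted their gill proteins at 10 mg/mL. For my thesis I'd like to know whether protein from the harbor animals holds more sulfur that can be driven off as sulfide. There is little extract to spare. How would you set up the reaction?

A rushed attempt with ascorbate and brief warming could make both populations look sulfur-poor. Alkaline release works without any reductant, and ascorbate badly suppresses it in 80 °C NaOH.

Use only extract (50 µL), 10% zinc acetate (15 µL), 0.5 M SDS (50 µL) and 0.4 M trisodium phosphate (100 µL), which is less erratic than NaOH. Seal, agitate at 95 °C for 45 minutes, then quantify sulfide in the rinsed pellet by methylene blue. That timing comes from albumin, so check with pooled gill extract that longer heating adds nothing.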